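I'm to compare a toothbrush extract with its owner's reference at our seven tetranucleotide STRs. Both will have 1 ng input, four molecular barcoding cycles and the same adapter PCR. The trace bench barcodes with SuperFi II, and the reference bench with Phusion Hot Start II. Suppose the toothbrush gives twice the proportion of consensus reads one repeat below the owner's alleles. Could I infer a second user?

I'd be treating one workflow's background as the blank for another. If their artefact rates differ, subtraction leaves a residue that looks real. Agreement within a barcode family won't reassure me, because its founding copy may be wrong.

My supposed second user would sit exactly where stutter falls. SuperFi II barcoding gives roughly double Phusion's stutter, even though both proofread and have binding domains. The reason is unknown, but four cycles suffice, and neither a shared adapter PCR nor consensus erases the ratio. I could be inventing a person from an enzyme difference.

That result alone would therefore support no such inference. I'll barcode both extracts with one lot of Phusion, replicate the reference, and measure its stutter at each locus with three reads required per family. I'll pursue a second contributor only if the toothbrush exceeds that matched range or has alleles that stutter can't explain.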